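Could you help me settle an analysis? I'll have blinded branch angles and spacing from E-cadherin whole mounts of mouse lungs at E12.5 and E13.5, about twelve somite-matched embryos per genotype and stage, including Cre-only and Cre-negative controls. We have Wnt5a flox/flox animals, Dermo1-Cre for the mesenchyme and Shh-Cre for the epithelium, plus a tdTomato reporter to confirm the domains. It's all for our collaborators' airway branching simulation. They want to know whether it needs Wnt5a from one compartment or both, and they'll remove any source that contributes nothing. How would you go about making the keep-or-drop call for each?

Each conditional knockout will tell you how angles and spacing change when one compartment loses Wnt5a while the other can still make it. Your collaborators will read no change as meaning that the source contributes nothing. For that to follow, the deletion must have worked, the measurement must be able to see an effect, and the remaining source must not be covering for the missing one.

The measurement looks sound. Somite matching limits developmental delay as an explanation, blinding protects the scoring, and Cre-only controls account for the drivers themselves, including the Shh allele lost to the knock-in. Twelve embryos per group should resolve moderate effects, with the embryo as the unit of analysis.

The covering is what these crosses leave open. Wnt5a is secreted, and the two tissues are adjacent. If either supply is enough, both single knockouts will look normal, and the rule would delete both sources of a signal the lung needs. Even if the mesenchymal knockout alone has a phenotype, epithelial Wnt5a could be sustaining much of the branching that remains. More single knockouts cannot distinguish that from an irrelevant source.

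So I would add embryos carrying both Cres on the flox/flox background, with double-Cre controls. It costs breeding time, but uses lines you already have. I would also confirm loss of the floxed exon's transcript in each targeted compartment by E12.5, since tdTomato reports recombination only at its own locus. If substantial transcript persists, treat a normal phenotype as unresolved and keep that source.

Agree beforehand on the smallest change that matters to the simulation. Then test each source twice, comparing its single knockout with controls, and the double knockout with the other single. Keep it if removal matters in either comparison. If only the double is abnormal, the sources are redundant, and the model should keep both, with either sufficient. Drop a source only when both confidence intervals fall within the agreed margin at both stages, and leave it in wherever they are too wide to say.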